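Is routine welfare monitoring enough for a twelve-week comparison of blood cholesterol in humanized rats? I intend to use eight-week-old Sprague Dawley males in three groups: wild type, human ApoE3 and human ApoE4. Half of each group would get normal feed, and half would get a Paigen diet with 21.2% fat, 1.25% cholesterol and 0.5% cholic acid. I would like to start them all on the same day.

Yes. That diet is lethal when ApoE, a lipid-clearing protein, is missing or defective. Among young Sprague Dawley males, em1Sage knockouts die in about two weeks, and those carrying only human ApoE2 die within three. Findings vary between labs, so users of those genotypes should verify survival locally.

Your groups include neither. Wild-type, ApoE3 and ApoE4 males of this strain survive four months on that very recipe, which covers your twelve weeks. Start them all on the same day with your usual monitoring.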